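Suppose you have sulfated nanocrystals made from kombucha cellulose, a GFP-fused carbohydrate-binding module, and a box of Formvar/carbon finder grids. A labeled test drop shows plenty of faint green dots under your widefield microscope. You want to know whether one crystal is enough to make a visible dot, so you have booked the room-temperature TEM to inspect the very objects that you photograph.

Each dot is at least about 200 nm wide, far wider than a crystal, so only TEM can count its contents. That count is meaningful only if the contents stay put.

Electrons damage the sample, which puts fluorescence first. GFP loses much of its brightness on drying, so that image needs a moist sample. TEM needs a dry one. Water must therefore leave between the images, and as it does, it sweeps crystals around and bunches them, despite their charge. Alignment beads cannot undo these separate motions.

You consequently need something that holds the crystals from the outset, spares GFP, and lets TEM see through it. Dilute gelatin meets all three requirements.

1. Label 0.002 mg/mL crystals with 0.05 mg/mL binding module for 30 minutes at room temperature.
2. Add an equal mass of 2% food-grade gelatin, using roughly 50 µL of each, to reach 1% gelatin.
3. Keep the tube at 45 °C for 15 minutes, then let it return to room temperature.
4. Pipette 5 µL onto a grid, wait 2 minutes, and blot.
5. Image without delay through a GFP filter, mapping at 10× and recording dots with a 40×/0.95 air objective. Note landmarks and avoid the bars, which can give background.
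6. Let the grid dry and revisit those places by TEM. Skip washing and staining, since rewetting could shift crystals.
7. Match each dot's constellation of neighbors, then count its rods. Dilute further if dots overlap, and blot more thoroughly if contrast is weak.
8. Examine a gelatin-only blank. Take dimensions from a separate, negatively stained grid without gelatin, because lengths can appear greater in gelatin.

A matched lone rod shows that single crystals are detectable, but not what fraction you detect. Support for the method is slim and residual movement is unmeasured, so check the pattern in every field.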